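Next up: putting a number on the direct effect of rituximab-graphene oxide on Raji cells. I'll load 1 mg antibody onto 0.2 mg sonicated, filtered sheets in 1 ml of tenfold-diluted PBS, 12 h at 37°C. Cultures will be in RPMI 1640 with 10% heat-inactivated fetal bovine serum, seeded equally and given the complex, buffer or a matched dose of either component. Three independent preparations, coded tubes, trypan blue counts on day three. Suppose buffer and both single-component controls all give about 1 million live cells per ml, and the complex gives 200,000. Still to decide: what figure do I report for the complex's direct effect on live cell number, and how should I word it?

The arithmetic is 200,000 divided by 1 million, or 20% of control, so the question is whether anything besides a direct action of the complex separates those cultures.

Complement is one candidate, because antibody clustered on a sheet could fix it better than free antibody, and your rituximab control would not cancel that. It would have to remove most of the cells to explain this result, however. Your serum is heat-inactivated, and a Raji monoculture has no effector cells, so neither complement lysis nor cell-mediated killing is a credible explanation.

The loading mixture also brings dilute PBS and graphene oxide, which can adsorb medium components. Your buffer and carrier controls cover these, and both give the same count. Coated sheets may disperse differently from bare ones, but they should adsorb less from the medium, so nutrient depletion is unlikely to produce a fivefold drop.

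Counting error might not cancel if the multivalent complex clumps cells more than the controls do. Some clumping is plausible, but to create the whole effect it would have to hide four of every five live cells. That would mean conspicuous aggregates in the wells or counting chamber. Resuspend each whole culture thoroughly and look as you count. Small clusters can still be counted, and only large, persistent ones would call for a different readout.

Report an 80% reduction in live cell number, with the dose and the spread across your three preparations. You could write: "After three days in medium with heat-inactivated serum and no effector cells, rituximab-graphene oxide reduced the number of trypan blue-excluding Raji cells by 80% relative to buffer (0.2 versus 1.0 million per ml), whereas matched doses of either component alone had no detectable effect." Avoid "killed 80%", because an endpoint live count combines cell death with slowed proliferation.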